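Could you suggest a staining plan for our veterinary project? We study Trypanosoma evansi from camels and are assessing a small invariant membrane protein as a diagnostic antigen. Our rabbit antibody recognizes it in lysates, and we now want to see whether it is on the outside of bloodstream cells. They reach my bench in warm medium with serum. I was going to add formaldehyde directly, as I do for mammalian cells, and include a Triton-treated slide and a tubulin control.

The most important change is to chill and wash the cells before adding formaldehyde. T. evansi carries a variant surface glycoprotein (VSG) coat like that of T. brucei, where warm fixation can hide underlying proteins completely. The coat seems to become a cross-linked mesh that survives Triton. Your tubulin could look perfect while your antigen gave a false negative.

I would proceed as follows.

1. Bring the centrifuge to 4°C. Stand 6% paraformaldehyde on ice, along with PBS at pH 7.5 supplemented with 10 mM glucose and 40 mM sucrose. The glucose matters because cells short of energy can lose their coat.
2. As soon as the sample arrives, add five volumes of the iced buffer.
3. Spin it down, and give it another cold wash to clear the serum.
4. Gently take up the pellet in iced buffer and add the same volume of fixative, making 3%. Leave it at 0°C for 10 minutes. Bench temperature may cost you signal.
5. Rinse twice in the cold and let the cells attach to poly-lysine slides.
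6. Block for one hour with 5% BSA and 0.1 M methylamine, then apply your antibodies. Room temperature is fine by this stage.

Also fix a portion at 37°C, and stain both portions with and without 0.1% Triton, keeping exposures constant. Signal everywhere points to an exposed epitope, like VSG. Signal requiring detergent points to an internal one, like tubulin. Signal requiring only cold fixation points to an external, shielded one, like ISG-70. Include those three controls if your antibodies recognize them in this isolate, and use preimmune serum if you have no null mutant.

I am extrapolating from sparse T. brucei evidence, so your own comparison matters. Confirm an external location with a membrane-impermeant label, and do not take staining of fixed cells to mean that antibodies reach the antigen on living ones.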